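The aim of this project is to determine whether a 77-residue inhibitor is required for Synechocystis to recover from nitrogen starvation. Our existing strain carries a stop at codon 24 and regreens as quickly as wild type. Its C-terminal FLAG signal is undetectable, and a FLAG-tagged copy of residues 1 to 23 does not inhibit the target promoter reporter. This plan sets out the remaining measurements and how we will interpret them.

Our primary comparison will be between the untagged codon 24 allele and an allele that makes no peptide. The existing data cannot establish loss of function. The blot misses anything ending before FLAG, and FLAG lengthens the fragment by about a third, which could disable an otherwise fully active peptide. Support for this possibility is narrow and gives no estimate of its frequency, so we will test it directly.

1. We will list all possible products, including the 23-residue peptide and proteins initiated at downstream in-frame starts.
2. We will build a null with a stop at codon 2 and any downstream in-frame starts removed, preserving overlapping genes. Removing only the first start could leave a shorter protein.
3. We will assay wild type, the exact codon 24 allele with nothing fused to its peptide, the null and an empty control side by side, in a host lacking the native gene. Independent cultures will serve as replicates. Transcripts will be nearly identical, and a difference between the null and empty control will prompt a check for RNA effects or residual products.
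4. We will normalize reporter signals to cell density and calculate retained activity as (null − mutant)/(null − wild type), with a confidence interval, provided null and wild type clearly differ. Values near zero will support loss of inhibition. Values near or above one will indicate retention, and intermediate values will suggest partial activity.
5. We will use tagged-fragment data only if the fusion behaves like an otherwise identical untagged construct. A different tag or attachment end will not substitute for this check.
6. We will measure recovery in a chromosomal null beside wild type and the existing mutant. If only the null is defective, we will test rescue with the untagged fragment. If the null also recovers normally, we will call the protein dispensable under these conditions.

Interim reports will state that truncation at codon 24 caused no detectable recovery defect, that the remaining peptide may be active, and that the requirement is unresolved.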